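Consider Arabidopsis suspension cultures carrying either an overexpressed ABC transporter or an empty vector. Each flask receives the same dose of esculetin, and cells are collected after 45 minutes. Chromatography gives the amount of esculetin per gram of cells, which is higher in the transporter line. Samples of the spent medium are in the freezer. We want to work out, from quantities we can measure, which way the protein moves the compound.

Plant cells rapidly glycosylate coumarins, so the free compound may be only a small part of what they contain. Write the cellular total, in moles, as C = P + G, where P is parent and G is conjugates.

A parent assay reports P = fC, where f is the free share. Between lines, therefore,

P(expressing)/P(control) = [f(expressing)/f(control)] × [C(expressing)/C(control)].

Reading P as accumulation assumes that f stays constant. If overexpression raises f by a larger factor than it lowers C, an exporter produces more free compound. This can happen, although its mechanism and frequency are unsettled.

To eliminate f, we measure C itself. Let M be parent plus conjugates in the medium. Glycosylation conserves the coumarin core, so without other losses C + M equals the dose, D. Hence R = C/(C + M) is unaffected by conversion between forms within either fraction, and records where the material lies.

The procedure follows from these terms.

1. To find everything in G, compare fed and unfed controls by LC-MS, noting endogenous background and all isomers at 162.053 Da per added hexose. If conjugates are negligible, parent in both fractions suffices.
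2. To make R comparable, match cell density and induction. Filter, then freeze cells and medium at once.
3. To obtain C and M, extract cells in acidified methanol and quantify all forms in both fractions, calibrating glycosides against esculin. Express everything as moles per flask.
4. To test conservation, calculate (C + M)/D. Unequal recovery can masquerade as transport.
5. Compare R with the control. A fall with increased M supports net export, and a rise with decreased M supports import. Constant R with changed f suggests altered metabolism or compartmentation.

Two independent checks are useful. Weaker plasma membrane enrichment over microsomes than H⁺-ATPase shows would suggest an internal transporter pool, and silencing an exporter in plants should reduce root secretion while increasing stored conjugates. Because R merges all forms, identifying the transported one requires a cell-free assay.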